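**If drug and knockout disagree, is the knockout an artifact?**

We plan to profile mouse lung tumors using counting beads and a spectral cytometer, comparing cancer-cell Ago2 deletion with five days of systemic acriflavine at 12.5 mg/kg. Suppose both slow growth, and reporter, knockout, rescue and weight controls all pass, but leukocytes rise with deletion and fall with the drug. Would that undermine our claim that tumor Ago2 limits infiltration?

**Best answer**

The two interventions differ in reach, and only one directly touches the cells being counted. When a treatment acts on both a signal's source and its recipients, changes in the recipients no longer report cleanly on the source.

Your source is the cancer cell, and your recipients are leukocytes, whose precursors also encounter acriflavine. Losing them could mask increased recruitment and persuade you to discard a correct genetic result.

This split can occur with all your controls satisfied. Deletion can triple leukocytes and depend on adaptive immunity, while acriflavine halves them and slows growth even without T and B cells. Other labs get mixed results, and leukocyte toxicity is only a candidate explanation, so investigate before assuming it.

Count leukocytes in blood, spleen and drug-treated knockout tumors. Losses there would indicate action beyond cancer-cell Ago2, without separating off-target damage from inhibition of host Ago2. Then compare each intervention with its control in normal and Rag2-deficient mice. If only deletion loses its benefit in deficient hosts, base your claim on the genetics and report that acriflavine works differently.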